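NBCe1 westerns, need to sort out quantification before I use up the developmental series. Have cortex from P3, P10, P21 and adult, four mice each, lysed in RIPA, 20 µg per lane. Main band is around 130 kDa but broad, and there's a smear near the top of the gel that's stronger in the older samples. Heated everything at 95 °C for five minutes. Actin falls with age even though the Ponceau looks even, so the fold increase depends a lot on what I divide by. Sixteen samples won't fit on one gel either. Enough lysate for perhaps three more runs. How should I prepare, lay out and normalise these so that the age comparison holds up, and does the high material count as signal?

Stop boiling, normalise to total protein, and run two gels with two mice of each age on each. The smear is probably NBCe1 aggregated at 95 °C, and because it is stronger in older samples, it could make you underestimate the increase.

- Use the first run as a pilot. Compare unboiled P3 and adult lysate heated at 37 °C for 30 minutes with boiled samples, in 2% SDS and 50 to 100 mM DTT. Include 5, 10 and 20 µg loads to find the linear range.
- For the second run, use 7.5% or gradient gels, with ages interleaved and a pooled reference in duplicate on each. Transfer and image them together. Keep the third run as a repeat.
- Image the Ponceau before blocking, divide each band by its whole-lane stain, then by that gel's reference. Drop actin, which changes with development. Your n is four mice per age.

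Quantify the whole broad 130 kDa band with a constant box, since the width probably reflects glycosylation. If gentle heating shifts the smear into that band, it was aggregate and the problem is solved. If it persists, report it separately and check whether including it changes the trend, counting it as NBCe1 only with knockout or second-antibody support. If all your lysate is already boiled, aggregation is unlikely to reverse, so report both measures.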